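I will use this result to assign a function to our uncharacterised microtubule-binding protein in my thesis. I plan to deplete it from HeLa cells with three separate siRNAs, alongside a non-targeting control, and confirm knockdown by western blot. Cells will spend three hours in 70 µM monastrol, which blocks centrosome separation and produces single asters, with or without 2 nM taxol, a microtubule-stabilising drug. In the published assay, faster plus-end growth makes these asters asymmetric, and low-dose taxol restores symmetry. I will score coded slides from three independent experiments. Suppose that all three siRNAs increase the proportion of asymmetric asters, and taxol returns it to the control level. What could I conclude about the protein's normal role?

The tempting reading is that the protein normally slows plus-end growth. But what is an aster doing during those three hours? Its microtubules are continually growing, collapsing, pushing on the cortex and being pulled by motors. Its final shape reflects all those forces. Faster growth can upset the balance, but could something else? Fewer catastrophes would give longer microtubules at an unchanged growth speed, and uneven cortical pulling or weakened anchoring at the pole could also displace the centre. A microtubule-binding protein could plausibly affect any of these.

Does the taxol rescue separate those possibilities? Low-dose taxol damps shortening and switching as well as growth. If depletion disturbed cortical pulling, quieter microtubule ends could change their contacts with the cortex and restore symmetry without correcting the original defect. Taxol also accumulates inside cells, so 2 nM in the medium does not guarantee a narrow effect. I could therefore get exactly this result with a normal growth rate, which is a serious ambiguity.

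Might the cells simply have spent different times arrested? They enter mitosis throughout the treatment, so the asters vary in age. However, the three-hour window limits that spread in every group, and timing alone would not readily explain the rescue. What about off-target silencing? Three separate siRNAs are unlikely to share the same accidental target, and coded slides across three experiments make scoring bias unlikely too. Neither worries me much.

I would conclude, with reasonable confidence, that the protein is needed for normal aster symmetry under monastrol and that damping microtubule dynamics suppresses the defect. That is consistent with restraining plus-end growth, but assigning that function now risks naming the wrong mechanism. Before doing so in the thesis, I would track fluorescent EB3 comets in live, monastrol-arrested control and depleted cells, with and without taxol. Faster comets after depletion, returning to normal with taxol, would support a role in limiting growth, directly or indirectly. Unchanged speeds would point to another cause.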